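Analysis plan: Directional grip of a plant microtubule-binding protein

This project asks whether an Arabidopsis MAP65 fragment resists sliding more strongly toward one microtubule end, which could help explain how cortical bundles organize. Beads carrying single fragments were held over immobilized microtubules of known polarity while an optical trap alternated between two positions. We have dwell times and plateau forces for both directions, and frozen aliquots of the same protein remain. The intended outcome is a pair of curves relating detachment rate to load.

Primary measurement. Conclusions about direction will rest on new slow-ramp recordings. Comparing existing dwell times at matched force would assume that loading history is irrelevant. However, an abrupt trap move can load a bond thousands of times faster than a ramp and may itself create a directional difference. Adding events or trimming short dwells would leave such a change in place.

Acquisition. With the trap stationary at 0.025 pN/nm, we will drive the stage to and fro along the microtubule at 225 nm/s, nominally 5.6 pN/s. Eligible attachments must begin unloaded. Rebinding before the bead regains the trap center will be excluded.

Estimation. Because compliant linkages slow loading in a force-dependent way, we will take r(F) from straight-line fits to each event's last 200 ms. For each direction, the detachment rate will be k(F) = r(F)p(F)/S(F). Here p is the normalized density of rupture forces, and S is the proportion of attachments reaching F. Bootstrap resampling will supply confidence intervals, and a Kolmogorov–Smirnov test will compare the two rupture distributions.

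Controls. A complete dynein motor domain without nucleotide must show its stronger backward grip before we interpret any null result. Low-force rates will be compared with reciprocal unloaded lifetimes from fluorescence, recognizing that vertical force in the trap can hasten release. We will also check that the fragment retains its intended conformation.

Decision rule. We will plot ramp and dwell-time rates together, separately for each direction. Agreement will justify using both datasets. Disagreement will be reported as protocol-dependent asymmetry and followed up by varying the trap's rise time. A difference found only after abrupt moves will not be presented as an intrinsic property of MAP65.

Limitations. This precaution rests on a single dynein fragment and may prove unnecessary here. The loading spike is a proposed explanation without an established safe limit, so only the direct comparison can settle the matter.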